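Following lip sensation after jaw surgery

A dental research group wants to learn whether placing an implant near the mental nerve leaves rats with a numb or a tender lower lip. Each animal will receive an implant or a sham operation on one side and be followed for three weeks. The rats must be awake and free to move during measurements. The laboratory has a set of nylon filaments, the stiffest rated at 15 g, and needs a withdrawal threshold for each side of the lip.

Detecting numbness requires room above the normal threshold. The lip becomes accessible when a rat stands eating from the tester's fingers, but normal values then average some 16–32 g. With a 15 g maximum, healthy and numb lips could look identical.

Allow about 12 days to establish steady biscuit eating, and record three baselines. Keep the reward and approved overnight fast constant, and omit the first postoperative day. Apply 1.6, 2, 4, 8, 15, 26, 33 and 40 g filaments away from the midline, beginning at 8 g. Go lighter after a quick withdrawal and heavier otherwise, until six responses surround the threshold. Slow turning or sniffing is negative.

Fit a cumulative normal to response against log10 force, fixing its standard deviation at 0.20, and convert the midpoint to grams. Flag complete nonresponses as 40 g.

Judge each side against its baseline and shams, because a rising threshold on the untouched side can make an unchanged lip appear tender. Evidence is limited to nerve injury work, so pilot the range before placing implants.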